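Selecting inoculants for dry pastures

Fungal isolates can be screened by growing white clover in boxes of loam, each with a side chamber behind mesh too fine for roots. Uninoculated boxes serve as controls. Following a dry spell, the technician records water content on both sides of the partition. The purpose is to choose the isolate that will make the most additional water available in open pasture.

Ranking by depletion alone may reward isolates for bridging the partition, which can behave like a partial air gap in drying loam. Evidence is limited, so test the screening soil first.

Dry saturated, fungus-free columns from above, with and without mesh between paired tensiometers. Translate each box's root-side moisture into an upper-sensor potential using the retention curve, and translate the matching lower potentials into expected chamber moistures. Confirm that controls agree with the meshed columns. Credit an isolate with extra depletion only when its chamber is drier than the unmeshed columns predict.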